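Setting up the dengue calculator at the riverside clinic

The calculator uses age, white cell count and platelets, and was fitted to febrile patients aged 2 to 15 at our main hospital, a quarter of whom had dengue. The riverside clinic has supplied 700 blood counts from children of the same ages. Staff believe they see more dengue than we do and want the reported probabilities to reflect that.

1. Obtain laboratory diagnoses for consecutive eligible children, regardless of score. About 400 establishes prevalence, π, within five percentage points.

2. Do not substitute an estimate from blood counts alone. Expectation-maximisation can mistake small site differences for substantial extra dengue, while averaged predictions are pulled towards our hospital's rate.

3. Multiply each predicted odds by 3π/(1 − π), which replaces our training odds of one to three with the clinic's.

4. Verify calibration on other confirmed children before release, because prevalence may not be the only difference.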